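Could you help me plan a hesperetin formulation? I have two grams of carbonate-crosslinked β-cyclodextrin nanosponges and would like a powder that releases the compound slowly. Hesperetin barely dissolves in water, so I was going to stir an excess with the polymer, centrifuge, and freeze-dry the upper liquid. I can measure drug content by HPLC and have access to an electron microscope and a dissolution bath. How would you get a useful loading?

Compare ethanol with water before committing your two grams. For naringenin in carbonate or citrate hydroxypropyl-β-cyclodextrin networks, an ethanol soak followed by filtration gives around tenfold more loading than the route you describe. Much of that advantage may come from keeping the bulk polymer, which a supernatant leaves behind, so your comparison needs to treat recovery equally.

1. Put a pinch of polymer in ethanol. Some networks, such as the pyromellitic ester, become sticky and unusable. If yours does, change to one that tolerates the solvent, such as the hydroxypropyl carbonate network.
2. Start a small ethanol run with fully dissolved hesperetin. The naringenin conditions of 5 mg/mL carrier and 10 mg/mL drug, stirred in the dark, are a starting point. Reduce the drug concentration if it will not all dissolve.
3. Start a water run at the same carrier concentration. Seal the excess solid hesperetin inside a dialysis bag, with the polymer outside. Dissolved drug can then reach the carrier without leftover crystals being collected and counted as loading.
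4. Sample both runs over time, and continue each until loading levels off.
5. Remove the bag and collect all the polymer from both vessels in exactly the same way, for example on the same fine membrane. Dry the two solids identically.
6. Extract weighed portions thoroughly and measure hesperetin by HPLC against its own standards. Calculate percentage loading as 100 × drug mass / carrier mass.
7. Look for crystals under the microscope and for an early burst in the dissolution bath. Either suggests loosely held drug, which the loading figure includes.

If water matches or beats ethanol, stay with water and harvest all the polymer. If ethanol leads but shows crystals or a burst, do not scale up on that number. If it leads with neither sign, load the remaining material from ethanol.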